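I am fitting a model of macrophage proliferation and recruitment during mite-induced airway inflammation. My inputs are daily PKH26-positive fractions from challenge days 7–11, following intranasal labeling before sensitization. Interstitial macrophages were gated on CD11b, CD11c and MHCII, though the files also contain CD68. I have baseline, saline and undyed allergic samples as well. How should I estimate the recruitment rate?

Your fractions count every dyed cell entering that gate, which can include dendritic cells that pick up PKH26 transiently during challenges. This could hide recruitment even with clean baseline samples, saline controls, monocytes and granulocytes. Reopen the allergen files from days 7–11, gate CD68-low dendritic cells, and measure their labeled counts and fractions against your controls. Exclude them strictly before fitting, and see whether the rate changes. Start the model from the measured interstitial labeling, which can be substantial after intranasal dosing, and remember that dye dilution also lowers the fraction.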